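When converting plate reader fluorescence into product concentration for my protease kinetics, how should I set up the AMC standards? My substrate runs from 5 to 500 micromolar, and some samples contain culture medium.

Make free AMC standards in the same mixture as your reactions, because both culture medium and concentrated substrate can reduce the signal per mole. The standards should span the product you expect, rather than your substrate range. A blank plus twofold dilutions from 25 µM to about 0.025 µM, in triplicate, is a good start. Dilute from a 10 mM DMSO stock, stored frozen and dark.

Match the buffer, pH, DMSO percentage, well volume, temperature and black plate type. Read at about 360 to 380 nm excitation and 460 nm emission, using one fixed gain for standards and samples. Automatic gain makes separate reads incomparable. Fit only the linear range.

Check the substrate effect once by adding a known amount of AMC, say 2 µM, to each substrate concentration without enzyme and subtracting the matching substrate-only blank. If the response stays within about 5% of that in buffer, one curve will do. If it falls at high substrate, use a separate slope for each concentration, since this inner filter effect mimics saturation and lowers your apparent Km and Vmax. Exciting at 380 nm helps because uncleaved substrate absorbs less there.

For samples containing medium, run a curve with the same percentage of the same medium, ideally conditioned by cells lacking your protease. Phenol red and serum can reduce the signal, while riboflavin adds background, so subtracting a blank isn't enough. If the samples vary in composition, spike AMC into a parallel well of each. Also run control medium with substrate to reveal endogenous protease activity.

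To convert, subtract the no-enzyme rate from your initial rate in fluorescence units per minute, then divide by the matching standard slope in units per µM. That gives µM per minute. Stay below about 10% conversion, which is only 0.5 µM product at your lowest substrate concentration, and put a few standards on every plate to catch drift.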